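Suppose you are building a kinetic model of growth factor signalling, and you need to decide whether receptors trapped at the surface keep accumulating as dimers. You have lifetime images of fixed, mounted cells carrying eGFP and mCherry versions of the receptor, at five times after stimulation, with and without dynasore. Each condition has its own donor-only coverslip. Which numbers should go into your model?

Use none until you have imaged drug-treated, untransfected cells in both colours. Dynasore glows, and it can outlast fixative, detergent, borohydride and washes to fill your mountant. A two-nanosecond donor may then read around 0.7, and your model will invent dimers. Those matched coverslips won't rescue you, because the drug's share of the light differs between cells. Evidence across protocols is thin, so check yours. Then excite the donor with polarised light: real transfer lowers acceptor anisotropy, while immobilised drug tends to raise it. If drug light dominates, collect your model's inputs again using dynamin knockdown.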